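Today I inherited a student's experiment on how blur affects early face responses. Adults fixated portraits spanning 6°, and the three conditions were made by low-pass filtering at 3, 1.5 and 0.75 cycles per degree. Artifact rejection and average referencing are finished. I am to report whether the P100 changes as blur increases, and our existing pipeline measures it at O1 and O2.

Filtered faces make me think about polarity. When small faces at fixation retain only high frequencies, a negativity attributed to fine detail can replace the positive peak at O1, O2 and Oz, unnoticed in a pooled average. Support for this differs by lab, as does the high-pass peak's relative size and timing. With such images I would use PO7 and PO8 and verify each condition's sign.

All three conditions here are low-pass, however. The fine detail has been removed from every image, so I will keep O1 and O2.

After routinely viewing each blur level's waveform to confirm its peak, I will run the pipeline with one window covering all three, beginning at 60 to 140 ms and allowing more time if required. It will save the voltage and time of the largest local maximum for each participant, level and electrode. Once I have reviewed the picks, blur and hemisphere will go into a repeated-measures ANOVA for each outcome.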